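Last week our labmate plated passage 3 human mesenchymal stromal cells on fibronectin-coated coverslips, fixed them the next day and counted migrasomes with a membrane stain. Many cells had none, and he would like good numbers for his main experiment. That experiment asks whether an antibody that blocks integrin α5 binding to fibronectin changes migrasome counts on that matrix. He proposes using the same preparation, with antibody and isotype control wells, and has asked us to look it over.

The antibody targets the cell's attachment to fibronectin, which makes that matrix part of the hypothesis. His choice of coating is therefore right.

Had he simply wanted as many migrasomes per cell as possible, we would have suggested poly-L-lysine. Stromal cells can draw out fibres and form migrasomes by withdrawing an edge without going anywhere, and picking fibronectin because it supports migration neglects that source. Here he has made no such assumption about yield. Poly-L-lysine holds cells largely by charge, so extra migrasomes on it would not answer his question about a defined receptor and matrix.

He should proceed with equal fibronectin coating in both groups, sparse seeding and fixation at about 24 hours. It is normal for well over half the cells on this surface to lack migrasomes, so he should obtain his numbers by imaging more cells. We recommend scoring each full perimeter, reporting the fraction of positive cells separately from counts per cell, and running three independent experiments. A TSPAN4 stain on some coverslips will check the structures' identity.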